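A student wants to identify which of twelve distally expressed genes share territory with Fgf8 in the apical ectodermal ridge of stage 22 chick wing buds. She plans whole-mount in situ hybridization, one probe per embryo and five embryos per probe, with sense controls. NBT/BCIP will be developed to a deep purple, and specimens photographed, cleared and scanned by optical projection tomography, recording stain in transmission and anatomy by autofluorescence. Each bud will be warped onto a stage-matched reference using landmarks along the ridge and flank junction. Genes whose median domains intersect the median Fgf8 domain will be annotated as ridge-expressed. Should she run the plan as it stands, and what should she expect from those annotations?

The ridge is a thin strip of epithelium sitting directly on distal mesenchyme, so a small mapping error could change which tissue a gene is assigned to. Stage matching and five embryos per probe should handle random variation reasonably well, and sense controls address background. Neither would remove an error that repeats in every embryo given the same probe.

Could the probe affect the mapping? The anatomy comes from autofluorescence, and dense NBT/BCIP absorbs both the excitation and the emitted light. In an Fgf8 specimen, the ridge itself will be deep purple, so it may largely vanish from the anatomical scan. The apparent edge of the bud would then lie beneath the true ridge, exactly where she is placing landmarks. A bud stained for a mesenchymal gene would lose a different region, while the sense controls would keep their outlines and look reassuring.

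The warps would therefore align different physical boundaries for different probes. Fgf8 could be displaced or clipped, and mesenchymal signal could be pulled into the reference ridge. Taking medians preserves that bias, and accepting any intersection turns even a thin false overlap into an annotation. Since Fgf8 is the yardstick, all twelve calls are exposed.

I think this is a substantial risk, although I can't predict the size of the displacement. I would chiefly expect some genes in the underlying mesenchyme to be labelled as ridge-expressed, with real ridge genes possibly missed too.

She should modify the plan by stopping development at a light stain, checking on a trial Fgf8 bud that the ridge remains visible in autofluorescence. She should then treat overlaps as candidates, annotating a gene as ridge-expressed only when sections show stain in the ridge ectoderm itself.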